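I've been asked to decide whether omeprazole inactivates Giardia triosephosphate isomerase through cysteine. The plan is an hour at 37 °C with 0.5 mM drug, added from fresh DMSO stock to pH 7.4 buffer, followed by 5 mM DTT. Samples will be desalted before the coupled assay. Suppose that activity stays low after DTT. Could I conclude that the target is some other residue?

Drug carried over into the coupling enzymes would be the obvious objection, but desalting takes care of that.

What bothers me is that I'd be identifying a site by breaking one kind of bond. That works only if the reagent makes that bond, and a reagent used without its normal activation may join the same site in another way. DTT tests for disulfides, which omeprazole is known to make after acid activation. Nothing between my stock and my enzyme is acidic. I could end up dismissing cysteine when it is the very residue responsible.

With this enzyme at neutral pH, the drug does modify cysteine, and DTT merely prevents further loss. Activity and free thiols both stay down. The sulfur is probably bonded to benzimidazole carbon 2, though the evidence for that structure is indirect.

So I'll count thiols with Ellman's reagent in SDS, in untreated enzyme and in treated enzyme before and after 15 minutes with 5 mM DTT. I'll centrifuge, desalt and remeasure protein first. A deficit that survives DTT would point to a reduction-resistant cysteine adduct, and I'd then mutate the cysteines individually to find which one accounts for the lost activity.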